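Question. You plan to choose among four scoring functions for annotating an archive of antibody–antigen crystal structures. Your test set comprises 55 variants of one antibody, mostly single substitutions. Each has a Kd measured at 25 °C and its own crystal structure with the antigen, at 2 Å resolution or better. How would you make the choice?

Model answer. Every score will be judged on one collection of coordinates, so we should ask whether an arbitrary upstream condition is being held fixed. Such a condition influences all internal repeats alike and escapes the error bars. Some tests of attention to shapes versus details, for instance, agree well within a sitting but poorly between sittings, probably because a passing state colours the whole session.

With modeled complexes, that condition would be the model builder, whose errors can make a useful score look poor. Here, however, every variant's structure is experimental, as are those in the archive. No builder has predicted the coordinates, so a direct comparison is appropriate.

Apply each score with its normal preparation, correlate the results with ΔG = RT ln Kd, and compare scores by bootstrapping over variants. Confirm the winner on variants held out beforehand.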